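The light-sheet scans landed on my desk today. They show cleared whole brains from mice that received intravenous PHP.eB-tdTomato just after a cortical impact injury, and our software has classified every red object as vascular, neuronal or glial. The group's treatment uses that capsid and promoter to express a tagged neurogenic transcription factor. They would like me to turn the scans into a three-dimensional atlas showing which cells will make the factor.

Each red cell appears because vector reached it, the cell expressed the payload, and it survived until fixation. PHP.eB arrives through endothelium, which injury can alter, and a transcription factor may change entry, expression or survival further. These scans therefore map tdTomato alone. Imaging the entire brain cannot correct for a missing cargo.

My main request is for injured mice given the real construct at the treatment dose, route and time, with injured and sham reporter mice beside them. I want brains near days 3 and 7 and at the endpoint, plus independent lineage tracing in case identities change.

I will validate the classifier against cell markers and cargo staining, then report densities and shares for the lesion, its rim and the opposite hemisphere. Separate uncleared tissue will let me check dark populations for cargo RNA and vector genomes.

After stroke, cargo can cut the vascular share from around half to almost nothing. I have little evidence for impact injury, so the new scans must show whether our vectors differ.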